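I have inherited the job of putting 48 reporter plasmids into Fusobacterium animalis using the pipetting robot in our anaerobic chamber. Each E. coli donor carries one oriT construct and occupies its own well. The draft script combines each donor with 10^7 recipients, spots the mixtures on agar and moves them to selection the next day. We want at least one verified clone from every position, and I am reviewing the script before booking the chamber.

I should work out the yield per spot first. Untreated F. animalis gives around 10^-8 to 10^-7 transconjugants per recipient, so each position would average 0.1 to 1. Much of my array would be blank, however accurately the robot pipetted.

To fill all 48 positions with 95% probability, I need an average of ln(20 × 48), about seven, transfers at each. That means 7 × 10^7 to 7 × 10^8 untreated recipients per construct. I will concentrate the cells and budget for the upper figure.

The heated block makes a 42°C step tempting, but I have no good reason to expect a gain in this organism. Ethanol could give me roughly four times the transfer. I will treat the bulk recipient with 12% (vol/vol) for 15 minutes and wash it before filling the reservoir, so that the donors never encounter it.

The benefit is not established across strains, so I will first compare ethanol, heat and untreated portions of several cultures, counting survivors and colonies per spot. If ethanol kills too many cells, I will lower the dose.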